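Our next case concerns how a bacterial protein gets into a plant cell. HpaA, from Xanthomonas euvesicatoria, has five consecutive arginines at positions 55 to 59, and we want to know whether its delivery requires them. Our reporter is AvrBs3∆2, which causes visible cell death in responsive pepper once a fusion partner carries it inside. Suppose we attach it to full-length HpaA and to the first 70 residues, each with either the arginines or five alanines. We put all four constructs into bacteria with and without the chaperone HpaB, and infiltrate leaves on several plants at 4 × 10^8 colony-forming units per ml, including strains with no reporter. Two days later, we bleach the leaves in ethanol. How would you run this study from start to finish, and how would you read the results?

We notice first that a leaf stays healthy whether a fusion is undelivered or simply degraded. Degradation is unlikely here, because export regions are generally flexible, leaving little fold for five alanines to disrupt. A mutant that kills tissue in either background is evidently being made, and a routine immunoblot lets us compare amounts.

We therefore sequence the constructs, introduce them into both backgrounds, blot cell extracts and adjust the cultures to the same density. We infiltrate all eight strains and the reporter-free controls side by side on each plant, bleach at two days, score the dark patches of dead tissue and repeat with fresh cultures.

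With the controls clear, we compare each mutant with its arginine partner. Death with arginines alone means that efficient delivery requires them, while death with both means they are dispensable. A defect confined to the short fusion suggests that the rest of HpaA supplies another signal, and one seen only without HpaB suggests that the chaperone compensates. If both partners fail without HpaB but work with it, we conclude that their delivery needs the chaperone.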